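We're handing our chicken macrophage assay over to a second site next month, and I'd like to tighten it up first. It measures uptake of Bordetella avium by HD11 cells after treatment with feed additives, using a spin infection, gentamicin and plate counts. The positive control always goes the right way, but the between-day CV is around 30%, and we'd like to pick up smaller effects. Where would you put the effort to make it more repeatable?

I'd put most of the effort into the inoculum and the cells, then judge additives against a same-plate vehicle control. A 30% CV is respectable for plate counts, and much of it may cancel in that ratio, which you can check in your existing data.

- Fix the bacterial medium, growth phase and temperature, since Bordetella adhesin expression depends on growth conditions. Plate every inoculum.
- Give both sites the same bacterial and HD11 banks and serum lot. Limit cells to about ten passages, with fixed seeding density and timing.
- Specify the spin in g, along with its temperature, the wash technique and gentamicin timing. Plate the final wash.
- Confirm the gentamicin dose, since extracellular survivors count as uptake. B. bronchiseptica can need about 1 mg/mL for a 30 minute step, though B. avium may differ. Titrate against your full inoculum without cells for your usual time, wash, plate everything and use the lowest dose that reliably leaves no colonies.
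- Count viable cells in parallel treated, infected wells, so that toxicity doesn't pass for reduced uptake.
- Plate in duplicate and aim for 100 to 200 colonies, since counting 30 contributes about 18% error by itself.

For smaller effects, extra days usually help more than extra wells. Analyse log CFU with day as a block, and use the scatter in your treatment ratios to choose the number of runs.

Before handover, have their operator run it beside yours, then run vehicle and positive controls on three days at each site against agreed acceptance limits. Film the washes, as they transfer poorly in writing.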